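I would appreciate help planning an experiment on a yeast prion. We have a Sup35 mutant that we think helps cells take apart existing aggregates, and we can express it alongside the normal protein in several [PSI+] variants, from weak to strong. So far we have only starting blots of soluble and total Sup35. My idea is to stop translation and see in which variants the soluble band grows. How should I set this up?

Plan around each variant's own baseline. Aggregates go on capturing monomer without translation, so weak variants lose soluble protein, and extra release may merely cancel that loss. Waiting for the band to grow would miss it.

1. For each variant, pair a strain carrying two wild-type copies with one carrying a wild-type and a mutant copy, matching total expression.
2. Sample at least five log-phase cultures per strain. Split each between cycloheximide alone and cycloheximide with 3 mM guanidine hydrochloride, an Hsp104 inhibitor.
3. Resample at about 100 minutes, adjusting this from a wild-type pilot.
4. Measure gel entry after 2% SDS at 53°C, and boil aliquots for totals. Calculate R = soluble after / soluble before.

Call a variant positive when statistics support both a higher R in the mutant than in wild type and a return of the decline with guanidine. R need not exceed 1. Wild type with guanidine shows the inhibitor's general effect.

Readily fragmented variants may have no baseline decline, so never borrow one variant's control for another. Before accepting a negative, raise the mutant-to-wild-type ratio.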